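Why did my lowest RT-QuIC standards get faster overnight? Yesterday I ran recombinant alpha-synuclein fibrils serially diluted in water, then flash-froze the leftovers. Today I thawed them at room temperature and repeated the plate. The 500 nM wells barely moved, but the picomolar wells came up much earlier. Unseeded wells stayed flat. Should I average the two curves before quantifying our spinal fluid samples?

Don't average them. The likely cause is freezing after dilution in water, which can boost seeding most at low concentrations and increasingly with further cycles. Averaging would pull your unknowns downward. Confirm it by running fresh dilutions beside the thawed ones.

For quantification, build a new curve in seed-negative spinal fluid, where recombinant seeds appear little affected by freezing. That fluid has its own effect, speeding some laboratories' assays and slowing others. Measure yours by adding the same spike to water and several donors' negative fluid, and consider cross-donor numbers rough estimates.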